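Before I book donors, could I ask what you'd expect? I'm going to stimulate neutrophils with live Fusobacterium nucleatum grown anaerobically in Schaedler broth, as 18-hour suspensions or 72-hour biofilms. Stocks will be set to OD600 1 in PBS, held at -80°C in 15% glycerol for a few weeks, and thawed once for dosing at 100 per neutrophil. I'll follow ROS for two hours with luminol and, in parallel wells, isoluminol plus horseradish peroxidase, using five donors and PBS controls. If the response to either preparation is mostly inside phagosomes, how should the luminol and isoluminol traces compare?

I'd expect a strong luminol response and a weak isoluminol one. Luminol crosses membranes and reports myeloperoxidase-dependent oxidation inside the cell, while isoluminol and horseradish peroxidase stay essentially outside and report released ROS.

Could freezing upset that by killing some of the bacteria? You'll probably lose some viability, although a few weeks at -80°C in 15% glycerol with one thaw is ordinary storage. To change this comparison, the loss would have to prevent uptake or affect one set of wells more than the other. But dead bacteria still carry the surface ligands that prompt phagocytosis and a burst, and both probes get the same thawed stock, so I wouldn't change the plan.

So, for either suspension or biofilm bacteria, a mainly phagosomal response should send luminol well above its PBS control, peaking roughly within the first hour and then declining, while isoluminol stays much closer to its own baseline. Compare each probe with its own control within each donor, since their light yields differ. I'd go ahead and book.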